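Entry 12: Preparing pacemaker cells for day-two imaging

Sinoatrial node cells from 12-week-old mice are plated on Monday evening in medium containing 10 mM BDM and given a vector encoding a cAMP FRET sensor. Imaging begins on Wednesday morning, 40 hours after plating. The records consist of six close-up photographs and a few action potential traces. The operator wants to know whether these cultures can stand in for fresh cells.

Replace the BDM with 20 µM (S)-nitro-blebbistatin, which preserves both cell length and the share of spindle-shaped cells. BDM stops contraction, yet the population shortens and rounds by 40 hours much as it would in plain medium. A few cells keep their fresh appearance, so close-ups and individual traces can conceal the decline. Ordinary blebbistatin at about 6.5 µM holds length, but sacrifices a few spindles and adds autofluorescence that disturbs FRET.

The evidence is limited and laboratories disagree, so verify the change as you make it.

1. Divide every isolation among the three supplements and an unsupplemented control.
2. Plate on laminin with the assigned drug and 10% serum. After four hours at 37°C, change to serum-free medium containing the same drug and the vector.
3. Capture wide fields at random positions at 0 and 40 hours. Log cells per field to reveal detachment.
4. Compute spindle percentage as 100 × elongated cells / all cells, keeping rounded cells in the denominator.
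5. Trace length along each midline, and say whether rounded cells were measured. Present length and percentage together on axes starting at zero, since spindles can become scarce while staying near the fresh length of roughly 90 µm.
6. Use about three pilot isolations to estimate the decline and its variability, then choose a sample size able to detect a decrease in BDM.
7. Wash out the drug before testing function. Compare firing rate, maximum diastolic potential, action potential amplitude and membrane HCN4 staining with fresh cells. If you have transgenic cAMP reporter mice, compare isoproterenol dose responses too.

Expect similar function after (S)-nitro-blebbistatin, but do not claim strict equivalence or preservation past 40 hours. BDM may remain adequate for jobs that need only a few good cells to patch.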